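When is a blank really blank? Zymomonas cells missing the catalytic part of ATP synthase show no ATP rise after an acid pulse. Subtracting their trace credits the entire normal rise to the synthase. But they also respond weakly to glucose, an unexplained defect that makes the subtraction unsafe.

Cells given the inhibitor PF-4708671 are likewise treated as lacking only the activity of the kinase S6K1. Yet the kinase also becomes more phosphorylated, which may itself explain why their tubulin acetylation drops. The mechanisms differ, but neither control lacks just one thing.

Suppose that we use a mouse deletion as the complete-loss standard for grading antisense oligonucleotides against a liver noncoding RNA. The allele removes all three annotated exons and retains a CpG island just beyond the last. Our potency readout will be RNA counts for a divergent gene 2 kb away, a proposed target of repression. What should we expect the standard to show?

This standard also removes a whole component to eliminate one activity, so anything else relying on that component contributes to the result. Here, termination is the untested counterpart of the glucose response. An antisense RNA from the island could cross the deletion and inflate the neighbour's counts. The standard might then overstate repression and make good oligonucleotides look weak, although evidence is too thin to predict how likely or large that is.

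Deletions can discard termination signals on both strands while keeping unannotated promoters, creating mutant-only RNAs that invade even divergent genes. Before adopting the standard:

1. Plot stranded, uniquely mapped liver coverage through both flanking genes in both genotypes.
2. Flag transcripts whose promoters survive but whose ends don't.
3. Check whether their mutant coverage drops to background before the neighbour.
4. Confirm extensions by strand-specific RT-PCR, and if one enters the neighbour, don't calibrate against its counts.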